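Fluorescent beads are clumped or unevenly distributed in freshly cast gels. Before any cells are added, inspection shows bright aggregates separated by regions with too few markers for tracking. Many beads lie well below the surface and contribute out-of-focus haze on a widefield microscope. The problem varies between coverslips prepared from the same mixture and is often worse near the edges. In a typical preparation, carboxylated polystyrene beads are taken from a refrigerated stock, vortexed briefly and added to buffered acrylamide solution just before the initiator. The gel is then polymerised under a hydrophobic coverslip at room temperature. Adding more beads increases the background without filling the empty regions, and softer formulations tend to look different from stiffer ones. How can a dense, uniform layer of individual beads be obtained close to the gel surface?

The most reliable fix is to put the beads on the top coverslip instead of in the mixture, so they transfer into the gel surface as one layer, largely independent of formulation.

Coat a clean coverslip with 0.1 mg/mL poly-L-lysine for 30 minutes, rinse and dry. Dilute 0.2 µm beads (2% stock) about 1:500 in pure water, since salt promotes clumping, and bath sonicate for 10 minutes. Apply for 5 to 10 minutes, rinse gently and blow dry, because evaporating droplets leave rings. Cast bead-free acrylamide against this face for 30 minutes, then soak in buffer before lifting. Try three dilutions and inspect the coverslips before casting.

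If problems remain:

- Aggregates already on the coverslip implicate the stock. Spin briefly and use the supernatant, or replace it, especially if it has frozen.
- Poor edges suggest oxygen inhibition or evaporation. Degas for 15 minutes, use fresh APS, cast in a humid box and image centrally.
- Beads left on the glass after peeling mean adhesion is too strong, so reduce the polylysine.

If transfer stays unreliable, couple beads to the finished gel using EDC chemistry and an amine-bearing surface, such as its protein coating, though cells may take some up. Mixing in sonicated beads and polymerising upside down is simpler, but leaves more haze because small beads barely settle without centrifugation.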